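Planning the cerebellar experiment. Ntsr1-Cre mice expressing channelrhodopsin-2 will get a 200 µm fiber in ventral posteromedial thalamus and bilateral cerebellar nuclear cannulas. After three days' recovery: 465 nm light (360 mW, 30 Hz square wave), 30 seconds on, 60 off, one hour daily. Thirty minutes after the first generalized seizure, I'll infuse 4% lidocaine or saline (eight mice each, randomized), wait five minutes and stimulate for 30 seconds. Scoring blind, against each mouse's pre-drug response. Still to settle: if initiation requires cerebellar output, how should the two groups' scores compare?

The tissue beneath the fiber receives forty 30-second exposures in a full session, and it must remain functional until the retest. If 360 mW leaves a 200 µm tip, the peak irradiance is about 11 W/mm², and the average power during a train is 180 mW. At a rough 0.1 to 0.2 °C per milliwatt for blue light in brain, local heating would reach tens of degrees. A few degrees alters firing, and repeated heating on this scale destroys tissue. The minute of darkness permits cooling but cannot reverse injury.

The first seizure could then be partly thermal, and 35 minutes later the illuminated terminals and thalamic neurons could be unable to respond. Saline controls would expose this failure but would not rescue the comparison. However, 360 mW may be the source rating. A typical 465 nm LED couples only a few to a few tens of milliwatts into such a fiber, making a lesion much less likely.

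Postictal suppression is a smaller concern, because both groups have the same substantial recovery interval. Lidocaine should be acting in the cerebellar nuclei five minutes after infusion.

With an intact circuit that requires cerebellar output, lidocaine scores should fall sharply while saline scores stay near their pre-drug values. If 360 mW is actually delivered as written, the likelier outcome is reduced or erratic responses in both groups, leaving the hypothesis untested. Power should be measured at the tip and set to the lowest effective level, roughly 5 to 15 mW as a starting range. Seizures should then be shown to recur after saline and to be absent in illuminated opsin-negative mice.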